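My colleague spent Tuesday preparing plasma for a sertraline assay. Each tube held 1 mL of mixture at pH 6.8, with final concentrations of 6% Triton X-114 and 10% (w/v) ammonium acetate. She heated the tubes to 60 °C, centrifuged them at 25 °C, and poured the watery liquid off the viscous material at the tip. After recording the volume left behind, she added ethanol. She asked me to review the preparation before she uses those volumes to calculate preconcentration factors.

Keep the preparation as it is, and use the recorded volumes. Pouring off the water is enough when the surfactant-rich phase lies underneath a single aqueous layer.

I would have asked for more if the mixture had contained 20–30% ammonium acetate. That much salt can leave the surfactant between two aqueous layers. The bottom one then survives decanting and has to be withdrawn with a microsyringe before anyone measures or dilutes the extract. Her tubes contained 10%, at which two layers are expected under these conditions, and the viscous material was at the tip. There was no lower liquid to remove.

She can divide the sample volume by the surfactant volume to obtain the theoretical preconcentration factor, stating whether "sample" means the plasma or the whole mixture. For the solution actually injected, she should divide by the final volume after adding ethanol instead. Recovery and matrix effects need their usual separate checks, and the layers deserve another look if she ever changes the recipe or temperatures.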